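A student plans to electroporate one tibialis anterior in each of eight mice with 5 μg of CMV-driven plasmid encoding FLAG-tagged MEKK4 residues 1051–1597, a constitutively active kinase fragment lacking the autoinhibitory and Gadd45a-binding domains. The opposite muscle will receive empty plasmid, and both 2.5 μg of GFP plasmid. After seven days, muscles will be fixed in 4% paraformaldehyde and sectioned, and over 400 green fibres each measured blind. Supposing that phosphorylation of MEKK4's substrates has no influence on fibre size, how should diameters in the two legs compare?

If substrate phosphorylation has no influence on fibre size, any difference between the legs must come from the procedure or from a non-catalytic effect of the fragment. Electroporation injury, GFP expression and fixation shrinkage are shared by both muscles, so they should cancel within each mouse.

One possible difference is the burden of making an extra protein. A 10% fall in diameter corresponds to about 19% less cross-sectional area, and thus a substantial loss of protein within a week. A roughly 60 kDa product from 5 μg of plasmid is likely to account for only a small share of a fibre's protein synthesis, far too little to cause that loss.

Sequestration is more credible, because an abundant kinase domain could bind partners such as downstream MAP kinase kinases or endogenous MEKK4. However, merely altering phosphorylation of MEKK4's substrates would have no effect under the stated assumption. The fragment also lacks the large regulatory region, including the Gadd45a-binding site, which removes many opportunities to trap other proteins. It would need a separate, strong interaction with a size-controlling system, or marked toxicity, and nothing given suggests either. A kinase-dead version expressed at a similar level would test this if shrinkage appeared.

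Green fibres should therefore have essentially the same mean diameter and overlapping size distributions in the two legs, with the eight paired differences scattered around zero. Consistently smaller fibres on the MEKK4 side would count against the supposition that phosphorylation is irrelevant.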